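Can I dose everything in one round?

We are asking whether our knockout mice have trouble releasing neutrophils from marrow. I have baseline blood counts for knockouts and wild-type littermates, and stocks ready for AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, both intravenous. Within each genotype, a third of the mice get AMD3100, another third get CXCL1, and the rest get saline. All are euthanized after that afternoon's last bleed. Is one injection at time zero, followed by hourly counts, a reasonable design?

The usual approach is to give everything at time zero, and its flaw appears when one mouse receives both of these agents. At your doses, simultaneous AMD3100 and intravenous CXCL1 can be quickly fatal, which is why combination animals should get AMD3100 first and CXCL1 20 minutes later. Your mice each receive only one agent or saline, so that interaction cannot occur. Go ahead with a single injection and no waiting period.

Match the injection volumes, note each animal's dosing time, and collect small samples at one, two and three hours. Divide each absolute neutrophil count by the same mouse's baseline. In wild types, plan for something near an eightfold rise with either agent. Show the absolute counts as well, since knockouts that start low can have a large fold change while releasing few cells.

Support for the combination hazard is limited, and labs have had mixed results. If you ever add a group receiving both, check the staggered schedule in a few closely watched animals first.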